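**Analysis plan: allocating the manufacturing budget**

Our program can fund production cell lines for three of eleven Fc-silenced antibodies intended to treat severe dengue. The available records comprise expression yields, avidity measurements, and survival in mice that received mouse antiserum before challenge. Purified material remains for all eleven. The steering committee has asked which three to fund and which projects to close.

Funding will wait for human-serum results, because an antibody that fails against mouse antiserum may protect against the enhancing antibodies people make.

We will repeat the mouse experiment using two or more donors' sera separately, each from a primary infection with a nonchallenge serotype. These outcomes will determine closures, while mouse-antiserum survival will only help rank the remainder. Suppression of each donor's enhancement in culture will replace avidity as supporting evidence, since avidity compares poorly across epitopes. Support for this approach is limited, so we will report whether culture and survival agree.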